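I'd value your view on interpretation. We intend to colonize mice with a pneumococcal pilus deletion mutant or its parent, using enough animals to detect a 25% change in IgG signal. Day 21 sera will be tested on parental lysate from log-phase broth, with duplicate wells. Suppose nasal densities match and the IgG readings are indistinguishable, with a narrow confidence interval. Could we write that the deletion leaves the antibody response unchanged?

Low power is the standard complaint about a null, but a narrow interval would answer it. Precision doesn't establish coverage, though, and you would be probing a response to one mode of growth with material from another. Where the two modes make different antigens, groups can agree on the shared ones while differing on the rest.

Your deletion could alter how bacteria assemble in the nose, and hence the antibodies made against that community. A planktonic coating would tilt you toward "unchanged" even then. You could claim only similar reactivity to broth-grown cells.

Carriage-induced IgG reacts better with biofilm lysate, and a mutant's shortfall can appear on that coating alone, probably because the relevant antigens are enriched there. Yours may still prove normal, as even a biofilm defect doesn't always reduce the response.

Before writing that sentence, confirm with crystal violet that the parent builds a good biofilm, since a weak former adds little signal. Prepare matched lysates from its washed 24-hour dish growth and from broth, coat each at 2 µg/mL, and test both groups on both, checking that naive sera stay low.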